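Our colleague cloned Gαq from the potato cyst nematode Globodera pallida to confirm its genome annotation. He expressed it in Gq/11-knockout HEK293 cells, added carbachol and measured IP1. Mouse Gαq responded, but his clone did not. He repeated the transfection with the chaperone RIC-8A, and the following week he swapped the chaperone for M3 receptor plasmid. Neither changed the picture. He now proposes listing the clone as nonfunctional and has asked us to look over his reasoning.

Put RIC-8A and M3 into the same transfection with the clone before judging it. That condition is missing from his series. A nematode Gαq can stay silent with either addition and respond with both, possibly because poor folding and weak coupling each suffice to hide the signal. This explanation is unproven, but trying the remedies in turn would discard both. His mouse control shows only that the assay works, since mouse Gαq needs neither.

We recommend the following repeat.

1. Transfect 2.8 million cells in a 10 cm dish with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, using 24 µg polyethylenimine.
2. Alongside that dish, prepare the clone alone and with each single addition, replacing omitted DNA with vector. Pair all four conditions with controls lacking Gαq, and retain the mouse control.
3. After 48 hours, dispense 50,000 cells per well into a 384-well plate. Stimulate for 40 minutes at 37 °C in LiCl buffer, with carbachol ranging from zero to 100 µM.
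4. Subtract the unstimulated IP1 concentration from each stimulated value. Accept a condition only if the difference grows with dose and exceeds its matched control across three independent transfections.
5. If every condition remains flat, examine the protein's expression and localization before calling it inactive.
6. Should he go on to inhibitors, he should take the agonist dose from his own curve, which may peak below the highest concentration. He should confirm inhibition by calcium mobilization and give a separate potency for each assay.

The joint requirement has been established for just one protein with one receptor, and results from other laboratories are mixed. The comparison in step 2 will tell him whether it holds for Globodera. Until then, the annotation should stay as it is.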